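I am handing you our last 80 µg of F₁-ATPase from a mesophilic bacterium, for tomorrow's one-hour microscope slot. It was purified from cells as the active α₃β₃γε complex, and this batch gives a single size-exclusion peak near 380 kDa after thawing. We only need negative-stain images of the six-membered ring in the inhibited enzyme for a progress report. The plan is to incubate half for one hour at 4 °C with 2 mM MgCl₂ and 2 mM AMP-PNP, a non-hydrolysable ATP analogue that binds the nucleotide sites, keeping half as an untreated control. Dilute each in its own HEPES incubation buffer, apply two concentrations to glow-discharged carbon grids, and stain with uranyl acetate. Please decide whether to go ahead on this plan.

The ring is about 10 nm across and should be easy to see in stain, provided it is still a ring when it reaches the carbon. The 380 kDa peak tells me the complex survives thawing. Is anything between the tube and the grid likely to undo that? Some F₁ preparations loosen in the cold, but this batch has shown no sign of fragility, the incubation is short, and I could lose a fair share of particles and still get my picture.

What about AMP-PNP? The nucleotide sites lie between subunits, so if I were building the ring from separate α and β, I couldn't assume that every analogue would support it. But this enzyme came out of cells as active α₃β₃γε, and there is no assembly left to do. The analogue only needs to bind and inhibit, and closing a β subunit shouldn't erase a six-lobed outline. Analogue effects aren't consistent from lab to lab, so I'll check the treated particles against the untreated ones at the microscope, as the plan allows.

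Dilution may release some ε, but the ring doesn't need it, and using the incubation buffer keeps the nucleotide at 2 mM. HEPES avoids the precipitate that phosphate buffer gives with uranyl acetate. Each grid takes well under a microgram, so 40 µg per half is plenty, and two concentrations should give me a usable spread with enough top views.

I expect complete six-membered rings, and I'll go ahead with the plan as written.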